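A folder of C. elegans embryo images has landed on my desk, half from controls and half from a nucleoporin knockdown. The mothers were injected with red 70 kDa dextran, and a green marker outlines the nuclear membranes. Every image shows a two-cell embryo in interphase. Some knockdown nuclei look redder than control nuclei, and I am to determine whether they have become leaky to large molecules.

Is dextran suitable for this? It misleads when used as a passive baseline in the spindle region after nuclear envelope breakdown, because it accumulates there and dividing by it hides protein enrichment. These images are all from interphase, however, and I am measuring whether an assembled envelope keeps the tracer out. That is the standard use of dextran, so I will analyze the data as they are.

I will use the membrane marker to place a region well inside each nucleus at its middle plane, and place another in nearby cytoplasm. After subtracting background from both, I will divide nuclear intensity by cytoplasmic intensity. This accounts for differences in how much tracer each embryo received.

I will score the files blind, compare the same blastomere at similar stages, and treat each embryo as one observation. I should also check nuclear size, since small nuclei pick up more blurred light from the cytoplasm. Controls should give low ratios. Consistently higher ratios in the knockdown would indicate a weakened permeability barrier.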